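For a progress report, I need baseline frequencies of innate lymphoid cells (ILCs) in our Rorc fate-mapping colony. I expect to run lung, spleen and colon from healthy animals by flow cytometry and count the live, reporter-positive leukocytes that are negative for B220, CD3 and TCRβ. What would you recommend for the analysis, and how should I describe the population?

Stain for CD5 as well. T cells share the reporter and can form roughly 40–80% of that gate in these organs despite your exclusions. Give CD5 a separate channel, set the cutoff against a fluorescence-minus-one control and the sample's T cells, and count the negative events.

You can then safely write, "CD5-positive cells were excluded to remove residual T cells." Writing that those cells had lost their receptors through activation would go too far, since weak staining or gate placement could also explain their escape. Report only the CD5-negative population as ILCs.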